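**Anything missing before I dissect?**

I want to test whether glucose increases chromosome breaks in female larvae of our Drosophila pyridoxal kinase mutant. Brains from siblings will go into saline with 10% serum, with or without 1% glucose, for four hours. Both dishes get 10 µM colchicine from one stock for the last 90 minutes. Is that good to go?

**Best answer**

Nearly. Your test substance shares a dish with the drug that prepares the cells for scoring. Anything added to change a cell's physiology can also change its drug sensitivity, so a common stock does not guarantee a common effect.

Here the sugar-free brains will lose their spindles, but about 40% of mitotic cells in glucose will keep them. Your counts would still be usable, but you may run short of metaphases in the very dish you care about.

Add 1.7 mM tyrosine to both dishes from the outset, dissolving it in warm saline and cooling before the serum goes in. That about halves the resistance without measurably altering breakage. Don't substitute pyridoxal phosphate, which aids arrest but suppresses the breaks. Watch for anaphases, and stain a few parallel brains for tubulin to see how many spindles remain.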